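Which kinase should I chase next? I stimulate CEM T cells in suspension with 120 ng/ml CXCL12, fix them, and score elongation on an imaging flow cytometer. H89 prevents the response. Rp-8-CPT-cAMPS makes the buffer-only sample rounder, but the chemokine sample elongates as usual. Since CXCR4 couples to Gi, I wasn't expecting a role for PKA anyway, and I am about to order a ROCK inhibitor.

Best answer: Your buffer-only sample got rounder, which suggests that the Rp compound enters cells and works while cAMP is low. It competes with cAMP, so stimulation may overwhelm it. H89 competes with ATP and escapes that problem. Gi coupling is no protection here, because CXCL12 quickly raises cAMP in CEM cells, at least partly through calcium.

Before ordering anything, hold the antagonist concentration fixed and add tubes at 40 and 30 ng/ml CXCL12. Choose a dose at which vehicle cells still clearly elongate. Fix at five minutes, subtract each treatment's own buffer-only value, and ask whether the antagonist shrinks that difference.

If it does, try cell-permeant Ht31 (20 µM, one hour) against its inactive control at 120 ng/ml. It disrupts PKA anchoring without competing with cAMP. Credit PKA if Ht31 agrees and a live biosensor shows activation before elongation, and report both doses.

The competition explanation is inferred from one cell line, so use that sensor to check for escape at 120 ng/ml. ROCK becomes worth chasing if cells elongate while PKA is demonstrably suppressed.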